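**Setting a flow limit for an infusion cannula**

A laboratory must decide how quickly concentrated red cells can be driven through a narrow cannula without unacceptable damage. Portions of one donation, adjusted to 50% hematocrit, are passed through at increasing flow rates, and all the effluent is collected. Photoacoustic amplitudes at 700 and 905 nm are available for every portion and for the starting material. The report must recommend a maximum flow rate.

These amplitudes arise when hemoglobin absorbs a light pulse and the warmed sample expands. Since ruptured cells leave their hemoglobin in the effluent, one might expect equal signals at every flow and rescale away any decline as drift. Doing so erases the evidence of damage. In concentrated suspensions, apparent hemoglobin decreases by about one percent for each percent of cells lysed, possibly because scattering decreases.

Normalize only for fluence and gain, keeping geometry fixed. Using the extinction coefficients at both wavelengths, solve P = εHb·a + εHbO2·b and form T = a + b. Calculate 1 − T/T0 for each flow, taking T0 from the starting material. Convert this to lysis with a curve made from known mixtures of that material and its clarified lysate. This calibration matters because the evidence is sparse and extends only to 30% lysis. Confirm separately that total hemoglobin is unchanged.

Plot corrected lysis against flow, and reject rates exceeding the allowed damage. Establish the detection limit from replicates, since several percent lysis can pass unnoticed. A tighter specification requires a supernatant hemoglobin assay before any rate is approved.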